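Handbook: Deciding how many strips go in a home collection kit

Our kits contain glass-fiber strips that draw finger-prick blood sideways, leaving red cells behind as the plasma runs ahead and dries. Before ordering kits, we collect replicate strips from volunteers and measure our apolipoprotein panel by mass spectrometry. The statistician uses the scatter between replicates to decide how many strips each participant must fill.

1. Discard the first 5 mm past the red cells. It can yield nearly double the protein per area, so including varying amounts inflates scatter and your order.
2. Extract 5–20 mm whole, because recovery keeps declining gently.
3. If proteins shift together between replicates, multiply responses by (mean total protein across strips / this strip's total protein) to remove that offset.
4. Give the statistician raw values too, since scaling erases real total-protein differences.
5. Confirm these distances on each strip design using consecutive 5 mm sections, because supporting evidence is limited.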